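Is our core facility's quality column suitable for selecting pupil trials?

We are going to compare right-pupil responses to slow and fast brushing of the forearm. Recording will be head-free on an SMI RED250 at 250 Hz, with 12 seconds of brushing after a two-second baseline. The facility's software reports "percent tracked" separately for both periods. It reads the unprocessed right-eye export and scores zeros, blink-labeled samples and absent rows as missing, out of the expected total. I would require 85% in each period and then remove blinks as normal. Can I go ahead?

**Accepted answer**

Yes. The way that column is calculated makes it a direct measure of how much right-pupil data you have.

You may come across warnings about screening on this tracker. They concern the tracking ratio produced by SMI's BeGaze software. In head-free RED250 sessions, long signal gaps receive blink labels, and that ratio does not treat blinks as losses. Plenty of trials pass with long holes in them, and roughly a third of one eye's signal can be gone despite a score close to perfect. Users of that ratio need to count valid samples and look at blink durations for each trial and baseline.

Your facility does the counting for you. It starts with raw data from the eye you will analyze, and it marks both blinks and zeros as missing. A long gap therefore lowers the percentage by its full length, however it arose and whichever label it has. For example, four missing seconds in your 12-second period would bring the score down to about 67% at best, and you would reject the trial. Baselines get their own score, so a good brushing period cannot disguise an empty baseline.

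Your workflow can stay simple:

1. Apply the 85% requirement to both periods. That means at least 2,550 of 3,000 samples during brushing and 425 of 500 in the baseline.
2. In the accepted trials, take out zeros and blink samples, including 100 ms before and after each blink.
3. Subtract each trial's baseline mean, and average the corrected responses for each person at each brushing speed.
4. State how many trials failed and how many usable seconds remained after cleaning. Include the column's definition in your methods.

A second pass through the raw files would give you the same percentages. Use the facility's column and run the analysis you planned.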